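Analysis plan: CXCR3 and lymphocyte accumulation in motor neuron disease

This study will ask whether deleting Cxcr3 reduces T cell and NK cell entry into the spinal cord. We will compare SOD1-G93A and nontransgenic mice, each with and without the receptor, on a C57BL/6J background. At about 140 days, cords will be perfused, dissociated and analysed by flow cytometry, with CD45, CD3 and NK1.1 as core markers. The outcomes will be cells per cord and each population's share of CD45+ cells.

The NK endpoint depends chiefly on keeping myeloid cells out of the count. At this age, NK1.1-stained microglia and CD45-high F4/80+ cells are more frequent in SOD1-G93A cord than in wildtype with at least one staining panel. A CD45+CD3−NK1.1+ gate does not reject them, so a myeloid change could be mistaken for altered recruitment. Laboratories have obtained differing results, and the staining can rise without significantly enlarging the gate's share of CD45+ cells. We will therefore inspect its contents in all four groups, whatever its size.

1. Samples will receive viability dye, Fc block and antibodies to CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b and NKp46. Counting beads will be added before acquisition. Blocking and dead cell removal are routine, but the myeloid staining occurs despite them.

2. NK1.1 fluorescence-minus-one and matched isotype tubes will be prepared from cord to establish each population's background. Spleen will show where true positives fall.

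3. Among live singlets, we will read NK1.1 separately in CD45-intermediate CX3CR1+ microglia, CD45-high F4/80+ myeloid cells and lymphoid cells.

4. We will backgate CD45+CD3−NK1.1+ events onto CD45, CX3CR1 and F4/80, recording the myeloid fraction for each mouse. If it is small in every group, myeloid staining is not distorting the comparison.

5. If it is substantial in any group, our first measure will be to remove those events from all samples and recount, whether or not their NK1.1 signal exceeds background. CD11b positivity alone will never justify removal, because that would sacrifice mature NK cells.

6. Remaining events must express NKp46 to qualify as NK cells. T cells will be counted as CD3+ lymphoid events.

7. We will tabulate conventional and refined NK counts together, since the refined scheme has not been shown to be more accurate.

We will conclude that Cxcr3 deletion reduces NK cell accumulation only if the reduction holds among nonmyeloid, NKp46-confirmed cells.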